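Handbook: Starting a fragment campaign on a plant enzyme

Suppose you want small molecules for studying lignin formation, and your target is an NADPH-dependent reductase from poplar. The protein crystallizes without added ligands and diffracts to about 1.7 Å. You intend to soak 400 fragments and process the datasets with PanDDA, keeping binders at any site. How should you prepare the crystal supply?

The usual choice is to scale up whichever crystals diffract well, but resolution can hide local disorder. In a cofactor-dependent enzyme, loops around the vacant site can be disordered and flood PanDDA with false events, so check this reductase first.

1. Collect a few apo datasets and a few from cofactor co-crystals. You need both to see what the cofactor changes.
2. Compare density and B-factors around the cofactor site, because an intact overall fold says little about these loops.
3. If the cofactor orders the loops, grow the supply with it. You lose one pocket but remove a potential source of false events.
4. If the apo loops are well defined and alike across crystals, pilot that form, since it keeps the pocket available.
5. If neither form has ordered loops, try a different construct or crystal form, as the cofactor alone is not enough.
6. If the comparison is impractical, take the precaution of putting the cofactor in the crystallization drops.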